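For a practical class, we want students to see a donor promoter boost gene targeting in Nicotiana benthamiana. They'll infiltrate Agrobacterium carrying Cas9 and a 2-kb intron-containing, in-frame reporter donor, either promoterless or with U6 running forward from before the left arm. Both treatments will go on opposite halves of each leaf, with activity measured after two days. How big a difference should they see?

Best answer: Variation between leaves is the obvious concern, but your half-leaf pairing controls for it.

The weaker point is that one layout has to represent a whole technique. If a benefit depends on layout, even a well-controlled demonstration can miss it entirely.

With U6 on the left, the two halves may look alike, and your students would leave believing that donor promoters do nothing.

A U6 that is ineffective there can give roughly fourfold more signal when placed outside the right arm, reading back through the donor. This is unexplained and hasn't been established across loci, so don't print that number in the handout yet. Build the right-end version, and before term pair each U6 donor with the promoterless one, keeping Cas9 and guides the same. Take the two-day activity ratios from at least three independent experiments, and give the class whichever placement reliably shows a gain.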